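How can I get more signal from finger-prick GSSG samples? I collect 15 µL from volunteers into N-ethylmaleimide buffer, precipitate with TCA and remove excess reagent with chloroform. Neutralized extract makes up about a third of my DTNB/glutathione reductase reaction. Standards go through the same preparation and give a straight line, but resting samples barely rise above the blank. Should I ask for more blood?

Change the solvent first. Chloroform can cost more than half the cycling rate, probably because some dissolves in the aqueous layer and inhibits the reductase. Your matched standards correct the bias, but cannot give back the signal. Dichloromethane still costs about half, and ethyl acetate is much worse. Octanol hardly enters water and preserves roughly 95%.

1. Shake 150 µL of acid supernatant with 750 µL of 1-octanol for two minutes.
2. Spin for 30 seconds at 10,000 × g. Discard the upper layer, remembering that your chloroform was the lower one.
3. Extract three times in total, because leftover N-ethylmaleimide also inhibits the enzyme. No evaporation is needed.
4. Add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base. Check the pH on a mock extract.

Keep processing your standards identically, and aim for the lowest to run at least three times as fast as the blank. The solvent evidence is limited, so compare a processed standard with GSSG in plain buffer using your own enzyme.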